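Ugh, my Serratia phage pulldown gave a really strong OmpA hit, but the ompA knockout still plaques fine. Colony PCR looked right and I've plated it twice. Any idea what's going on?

Most likely OmpA just isn't the essential receptor. It's very abundant and a common pulldown contaminant. I'd consider three possibilities, in this order:

- OmpA came along in membrane fragments carrying the real receptor, such as LPS or capsule. Repeat with beads alone and an unrelated bait, and rank hits by enrichment.
- The phage can use either OmpA or something else. You'd only see resistance in a double mutant.
- OmpA is still being made from a second copy or in a mixed culture. Restreak, run a PCR with primers inside the deleted region, and check the genome for paralogues.

The quickest next test is adsorption to parent and knockout at an MOI of about 0.01, titring free phage at 0, 5 and 10 minutes, since plaques can hide a sizeable binding defect. Slower binding to the knockout would support a role for OmpA. Include cells treated with periodate or proteinase K. Lost binding suggests sugar or protein respectively, although some membrane proteins resist digestion.

Whatever that shows, I'd select resistant mutants from six to ten independent cultures of the knockout and sequence them. If putting ompA back restores sensitivity, you have two alternative receptors and your pulldown was right.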